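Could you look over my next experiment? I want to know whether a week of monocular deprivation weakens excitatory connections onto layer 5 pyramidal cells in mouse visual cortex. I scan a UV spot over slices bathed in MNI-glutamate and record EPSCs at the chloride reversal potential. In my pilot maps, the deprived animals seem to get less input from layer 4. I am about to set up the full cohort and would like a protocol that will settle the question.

Your weaker maps could reflect stronger inhibition. The UV spot also drives parvalbumin (PV) interneurons, which fire early and seem to prevent nearby excitatory cells from spiking. Your holding potential cannot restore spikes that never happened. GABA-B antagonists miss this fast inhibition, and GABA-A antagonists make slices epileptiform. I would switch PV cells off briefly around each flash.

Run both groups in PV-Cre mice, injecting Cre-dependent eNpHR3.0 virus 2–4 weeks before recording. Check that fluorescence covers your grid, since expression extends only 0.5–1 mm.

Work at room temperature in ACSF with 2 mM calcium, 2 mM magnesium, 100 µM MNI-glutamate and 50 µM D-AP5. Use cesium gluconate and hold near −60 mV. Begin with 355 nm flashes at 50 mW for 0.3–0.8 ms, visiting sites 100 µm apart pseudorandomly, one every 5 seconds.

Add full-field 593 nm light through a dichroic that reflects yellow and passes UV. It should start 7 ms before each flash and end 60 ms after it. Raise the intensity until labeled PV cells, recorded cell-attached, stop spiking to uncaging. Then map every pyramidal cell with and without yellow light.

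At each site, add up EPSC amplitudes with onsets at 3–25 ms, because earlier events are direct responses. Subtract spontaneous rate × mean amplitude × 0.022 s. Compare deprived and control animals on the silenced maps, and report silenced-to-control ratios for every layer. Any spike counts used for normalization need matching illumination.

Near −5 mV, yellow light should shrink IPSCs starting at 2–10 ms and mostly spare later ones. EPSC rates should settle within about 10 ms of the flash, or you may be recruiting polysynaptic input.

The evidence is thin and comes from somatosensory cortex, so rely on your own ratios. Silenced maps remain lower bounds, but a deficit that vanishes with silencing points toward changed inhibition.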